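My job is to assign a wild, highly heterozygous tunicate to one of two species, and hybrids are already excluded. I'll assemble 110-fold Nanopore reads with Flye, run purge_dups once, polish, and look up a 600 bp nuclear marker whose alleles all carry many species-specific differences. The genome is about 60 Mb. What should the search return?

This is one sequence being built from two unlike versions, which tends to fork the graph, duplicate loci and break contigs. For a reference genome, an inadequate purge would send me to remove the haplotigs' reads and reassemble in rounds.

That damage may well occur here, but it matters only when the answer depends on copy number or long-range continuity. Mine depends on a short stretch for which either allele names the same species. A surviving haplotig would just give the answer twice.

So I expect one hit, or possibly two that agree. I'll assemble once, purge once, polish, and read off the diagnostic positions as planned.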